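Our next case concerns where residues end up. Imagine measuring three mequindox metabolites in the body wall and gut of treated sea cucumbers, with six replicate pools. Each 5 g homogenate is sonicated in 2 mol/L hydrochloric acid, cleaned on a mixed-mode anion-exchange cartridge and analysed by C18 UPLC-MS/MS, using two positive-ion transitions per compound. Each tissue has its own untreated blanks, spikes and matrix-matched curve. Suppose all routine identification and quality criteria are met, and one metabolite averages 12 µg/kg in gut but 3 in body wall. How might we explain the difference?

I start with the method's origins. Acid extraction of these residues comes mainly from work on livestock muscle and liver, and it assumes that the tissue leaves the acid strong, releases its residues and contributes little that resembles them. Sea cucumber body wall is watery, collagenous and studded with carbonate ossicles, so I wonder whether it could neutralise the acid and under-extract. Even at a rough 5% carbonate, though, 5 g would consume only about 5 mmol, against 20 mmol in every 10 mL of extractant. Hidden losses would have to leave three quarters of the residue behind, which seems unlikely in acid-swollen, sonicated homogenate with acceptable spike recoveries.

Could a natural gut compound co-elute and inflate the peak? It would have to supply about 9 µg/kg, match the retention time and both transitions in the right ratio, and yet be absent from untreated gut. That is implausible, and the separate matrix-matched curves account for differences in ion suppression.

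I also wonder about gut contents, since a muscle sample has no lumen. Retained feed or faeces could contribute if the guts weren't emptied and rinsed. That would affect whether I say the residue is in the gut lining itself, but it would still be real metabolite in the sample.

I would read this as a real, roughly fourfold higher concentration in gut. The likeliest explanation is that the gut meets ingested drug first and has the enzymes and microbes to metabolise it, while the less metabolically active body wall receives less. These measurements alone cannot separate greater uptake, local formation and slower clearance.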